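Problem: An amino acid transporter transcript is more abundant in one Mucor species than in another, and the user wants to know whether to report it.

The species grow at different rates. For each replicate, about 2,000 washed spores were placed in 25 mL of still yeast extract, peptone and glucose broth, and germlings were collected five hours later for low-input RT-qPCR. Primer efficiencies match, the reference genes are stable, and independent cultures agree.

A couple of thousand germlings, only five hours old, have far too little biomass to deplete 25 mL of rich broth. Depletion matters once mats develop in shallow batch cultures, where half the free amino acids can disappear by 20% surface coverage and growth continues after the rest are gone. Such cultures must be staged by assaying their spent broth. These germlings were all in essentially fresh medium, so collecting by the clock was sound. Normalize to the reference genes, calculate the fold difference with its confidence interval, and report it for five-hour germlings.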